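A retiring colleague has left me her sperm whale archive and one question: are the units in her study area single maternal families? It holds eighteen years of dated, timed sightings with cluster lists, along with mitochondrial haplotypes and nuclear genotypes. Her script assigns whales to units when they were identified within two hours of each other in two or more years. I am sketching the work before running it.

What strikes me is that the script never forgets. Two seasons of contact bind whales for all eighteen years. A unit containing two families might therefore be cohesive, frequently divided, or the product of a slow merger, and all three could be richly linked. Hunting for one weak connection would not distinguish them.

I will set the genetics aside and reconstruct the histories. For each adequately sampled year, pairs within a candidate unit get a half-weight index: double their days sharing a cluster, divided by their summed days identified. Eigenvector-based modularity exceeding about 0.3 will point me to subsets, whose days together and apart I can chart annually.

Where initial separation turns into sustained, nearly unbroken company, I will list two units and note when they merged. Where the chart just wanders, I will list one with named modules. Years with few sightings stay unresolved.

Then I can overlay the mother-offspring clusters. These judgements have few precedents and no established threshold, so I will see whether her answer changes between combined and separated subsets.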